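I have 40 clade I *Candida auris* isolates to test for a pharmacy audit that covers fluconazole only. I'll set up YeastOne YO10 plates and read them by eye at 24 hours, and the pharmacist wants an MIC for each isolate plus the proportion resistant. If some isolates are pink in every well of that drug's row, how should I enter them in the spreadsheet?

Enter them as greater than the highest fluconazole concentration on the plate, and count them as resistant.

An unbroken pink row is a known source of false resistance with caspofungin, where it affects about a third of clade I *FKS1* wild types. That drug calls for a growth reading and a cross-check of the other echinocandins. Some other azoles can mislead as well. Your audit concerns only fluconazole, for which color remains the right endpoint. Switching to growth would miss more resistant isolates.

Check that the drug-free well has turned pink, the culture is pure and your quality control strains are in range. Then move up the fluconazole row and record the first purple or blue well. If there isn't one, keep the greater-than sign in the spreadsheet so that nobody mistakes the top concentration for a measured MIC. Don't lower the value because growth looks thinner in some pink wells.

Apply your laboratory's usual fluconazole cutoff, divide the resistant count by the number of valid tests, and send that proportion to the pharmacist.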